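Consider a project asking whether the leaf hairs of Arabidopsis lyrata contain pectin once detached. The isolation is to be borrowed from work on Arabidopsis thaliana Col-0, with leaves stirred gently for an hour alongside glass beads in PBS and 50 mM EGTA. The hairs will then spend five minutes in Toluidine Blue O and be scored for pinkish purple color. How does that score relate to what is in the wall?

Color requires both stainable material and enough time to develop. In Col-0, judging informally from micrographs, five minutes suffices for most vortexed trichomes, whereas most stirred ones are pale then and colored after about an hour. Early paleness therefore cannot separate absent pectin from slow staining. Separating them calls for a longer incubation and a dye that works after either release, as Ruthenium Red does in Col-0. Since the timing may differ in another species, compare 5 and 60 minutes in A. lyrata, and stain a separate aliquot with Ruthenium Red before scoring any preparation as negative.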